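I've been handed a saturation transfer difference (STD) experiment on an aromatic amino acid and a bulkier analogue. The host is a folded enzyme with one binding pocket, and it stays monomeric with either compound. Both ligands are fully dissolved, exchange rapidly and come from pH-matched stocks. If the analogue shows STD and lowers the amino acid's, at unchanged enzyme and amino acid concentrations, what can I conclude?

A pH jump on addition isn't a concern with matched stocks.

One signal rising as another falls would be ambiguous if the host could grow. In an amino acid gel, the analogue might join the fibres and stiffen them, lowering gelator STD probably by slowing its release. But that depends on the small molecules being construction material. My enzyme stays a single folded chain and the ligands stay dissolved, so the number of sites is constant. These are the standard conditions for competition STD.

I'll compare spectra at identical settings and take a reproducible decrease as evidence that the analogue displaces the amino acid, most simply by occupying the same pocket.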